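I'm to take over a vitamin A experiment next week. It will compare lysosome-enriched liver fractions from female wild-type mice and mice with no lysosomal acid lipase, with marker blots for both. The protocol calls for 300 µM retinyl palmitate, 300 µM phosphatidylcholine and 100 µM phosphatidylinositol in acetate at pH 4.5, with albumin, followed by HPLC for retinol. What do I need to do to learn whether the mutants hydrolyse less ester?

I would worry if phosphatidylcholine were the sole emulsifier, because knockout liver fractions then release retinol almost as fast as normal ones. This recipe already contains phosphatidylinositol, though. That negatively charged lipid favours lysosomal acid lipase over the other acid lipase activity, so the missing enzyme will show up as a lower rate. The protocol needs no additions. I'll incubate 50 µg of each fraction for an hour at 37 °C, measure the retinol, and compare the genotypes directly.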